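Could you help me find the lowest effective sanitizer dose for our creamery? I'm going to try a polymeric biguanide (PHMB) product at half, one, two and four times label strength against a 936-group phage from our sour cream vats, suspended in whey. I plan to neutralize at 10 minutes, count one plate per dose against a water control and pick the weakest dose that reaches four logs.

Add samples at 2, 20 and 30 minutes, and titer consecutive dilutions separately for every dose. Expect PHMB counts to bounce, so one plate could pass an inadequate dose.

Put equal phage into neutralized product and water too. If the product gives clearly fewer plaques, fix neutralization and rerun.

Wherever titers rebound or disagree more than your control's do, record just minimum survival, your highest well-supported titer from 10 minutes on. Choose the lowest dose showing a consistent four-log drop in plaque-forming units. If none qualifies, try another sanitizer.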